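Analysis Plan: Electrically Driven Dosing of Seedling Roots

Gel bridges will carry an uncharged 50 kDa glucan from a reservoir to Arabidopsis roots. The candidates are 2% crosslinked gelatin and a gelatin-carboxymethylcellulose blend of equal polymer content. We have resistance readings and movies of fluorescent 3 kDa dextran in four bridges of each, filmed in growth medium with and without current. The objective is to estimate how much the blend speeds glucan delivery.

We will add 10 and 50 kDa neutral dextrans and calculate each mobility as front speed with current, minus speed without, divided by field. The primary outcome will be the blend-to-gelatin ratio at 50 kDa. The 3 kDa ratio could be wrong severalfold, since larger tracers can slow in dilute gelatin yet speed up when an anionic polymer is present. We will pool sizes only if both gels' large-to-small mobility quotients agree within error. Because evidence for opposing trends is sparse and conflicting, we will test each slope without fixing its sign.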